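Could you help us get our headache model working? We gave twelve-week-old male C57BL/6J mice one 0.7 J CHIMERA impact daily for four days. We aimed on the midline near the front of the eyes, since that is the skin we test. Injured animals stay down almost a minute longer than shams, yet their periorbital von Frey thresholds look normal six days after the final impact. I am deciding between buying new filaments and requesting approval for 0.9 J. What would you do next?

I would stay at 0.7 J and move the impact back to bregma. Your target is several millimeters forward of it, where hits can delay righting just as much while leaving facial thresholds close to sham. Striking nearer the tested skin does not ensure sensitization, and righting tells you only about unconsciousness.

1. Ink the piston to see where it currently lands. Adjust the head until the mark lies over bregma, and record external landmarks that reproduce this position.
2. Randomize mice to sham, your present site or bregma, which is your positive control. Keep the four-day schedule.
3. Score grimace around day five after the last hit, measure thresholds blind on day six, and collect trigeminal ganglia for Egr1 around day seven.
4. Fit threshold = sham mean + site effect. Report bregma minus anterior with its confidence interval, and size later work for the site you adopt.

I expect a clear drop only at bregma, although the evidence is slim and sets no exact boundary. If verified bregma hits also do nothing, examine the filaments and testing technique.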